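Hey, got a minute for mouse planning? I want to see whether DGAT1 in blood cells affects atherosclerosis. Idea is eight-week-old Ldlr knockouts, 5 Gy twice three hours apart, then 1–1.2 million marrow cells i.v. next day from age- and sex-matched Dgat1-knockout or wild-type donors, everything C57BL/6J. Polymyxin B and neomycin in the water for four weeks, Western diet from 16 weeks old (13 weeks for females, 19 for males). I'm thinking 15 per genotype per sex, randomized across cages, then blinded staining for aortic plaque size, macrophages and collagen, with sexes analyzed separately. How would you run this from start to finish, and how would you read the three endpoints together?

If this experiment gave a false null despite healthy mice and clean staining, the unseen step would be engraftment, since surviving host leukocytes retain Dgat1. Masking a substantial effect would require a large host fraction. A split 10 Gy dose, a million syngeneic cells and eight weeks of recovery typically give roughly 90% or better donor myeloid cells, and established plaques draw heavily on recruited monocytes. Serious masking is therefore unlikely.

The plan can run as written. Transplant, give the four weeks of antibiotics, and confirm chimerism by quantitative blood genotyping before starting the diet. Track weight, plasma lipids and blood counts. After 13 weeks in females and 19 in males, perfuse, stain aortas en face with Oil Red O, and cut matched serial root sections for lesion area, CD68 and picrosirius red. Compare genotypes within each sex, since diet duration confounds comparisons between sexes.

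Read area as plaque burden, and macrophages and collagen, as fractions of lesion area, as composition. At similar size, more macrophages and less collagen suggest that hematopoietic DGAT1 restrains inflammation and favors stable features, while the reverse suggests that it promotes inflammation. If size also differs, compare similarly sized lesions, because composition changes with stage. Unchanged plasma lipids would favor a direct leukocyte effect.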